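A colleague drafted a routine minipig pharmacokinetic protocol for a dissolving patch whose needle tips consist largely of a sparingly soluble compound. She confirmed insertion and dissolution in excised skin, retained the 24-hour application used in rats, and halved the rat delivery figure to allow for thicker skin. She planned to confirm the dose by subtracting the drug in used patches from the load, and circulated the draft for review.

That quick estimate could overstate delivery by an order of magnitude or more. Halving allows for fewer needles entering, but those that enter must also hydrate and detach. In live minipigs this can take days, perhaps because their thick skin does not sweat under a dressing. Removal at 24 hours could therefore take away nearly the whole intended depot. Buffer-soaked skin would give no warning.

The main revision is to compare 24 hours, 48 hours and a longer wear in the animals themselves. She should examine the tips, image penetration if possible, measure drug on patches, dressings and wipes, and follow plasma across removal and over the following weeks. The right duration is the briefest tolerated one where tips have gone, residual drug has flattened and plasma drug persists. Experience is too narrow to prescribe it beforehand.

Her subtraction gives only a ceiling, because missing drug has not necessarily been absorbed. She should instead divide plasma curve area per milligram loaded by curve area per milligram given intravenously.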